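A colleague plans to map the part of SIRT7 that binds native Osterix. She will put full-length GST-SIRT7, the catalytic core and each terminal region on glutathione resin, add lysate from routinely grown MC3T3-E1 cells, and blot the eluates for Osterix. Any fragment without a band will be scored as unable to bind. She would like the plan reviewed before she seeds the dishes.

Give the MC3T3-E1 cells nicotinamide before harvesting them. Immobilized SIRT7 recovers little endogenous Osterix from untreated cultures of this line, but captures it once the living cells have received this sirtuin inhibitor. As the plan stands, even the full-length lane could be nearly blank, leaving nothing to judge the fragments against.

She can begin with 10 mM for 24 hours and adjust, since those conditions are borrowed from raising Osterix acylation in primary osteoblasts. Putting the inhibitor in the lysis buffer is no substitute, because it cannot restore modifications that the cells have already removed. Nor would a rehearsal with Osterix overexpressed in HEK293T cells validate her lysate, as that prey binds strongly without treatment.

She should pool the treated lysate and mix 500 µg with 30 µg of each immobilized construct, including GST alone. Binding runs overnight at 4°C with no added NAD⁺, followed by five washes and a blot alongside the input.

I recommend going ahead with pretreated cells and scoring every fragment against full-length SIRT7 from that same pool.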